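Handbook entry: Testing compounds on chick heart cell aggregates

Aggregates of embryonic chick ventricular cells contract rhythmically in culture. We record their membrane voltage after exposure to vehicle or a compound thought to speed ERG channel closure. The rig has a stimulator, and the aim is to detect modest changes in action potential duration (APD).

A paced-only result could wrongly label the compound inactive, probably because stimuli arrive before late-diastolic voltages diverge.

1. Record unstimulated beats first, without holding current, to preserve that drift. Compare APD90, voltage just before the upstroke and upstroke velocity.
2. Pace near 1 Hz, or at the slowest rate controlling both groups. Report capture, because faster rates exclude long-APD aggregates.
3. Test APD90 in both modes, correcting for two tests. Compare spontaneous beats at overlapping cycle lengths, since rate alters duration.

This masking is unconfirmed in chick cells, so check whether your two modes disagree.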